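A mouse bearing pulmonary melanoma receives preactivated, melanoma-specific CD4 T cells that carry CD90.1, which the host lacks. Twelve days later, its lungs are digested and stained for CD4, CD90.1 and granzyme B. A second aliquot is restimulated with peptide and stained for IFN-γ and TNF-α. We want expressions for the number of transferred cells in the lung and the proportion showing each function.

Let the lung contain N donor cells. All inherit CD90.1, but under persistent antigen a fraction f, potentially large, lacks CD4. A CD4 gate captures only N₊ = (1 − f)N, so

N = N₊/(1 − f).

Let a readout have frequency a among CD4-positive donors and b among CD4-negative donors. The positive cells number (1 − f)Na + fNb. Dividing by N gives the overall frequency:

p = (1 − f)a + fb.

The CD4 gate reports a, so its error is a − p = f(a − b).

For granzymes, b tends to exceed a, and the gate understates cytotoxic potential. For cytokine co-production, a tends to exceed b, and the gate overstates polyfunctionality. Replication removes neither bias.

Neither f nor b can be learned from inside that gate. We must therefore select live, single CD90.1+ cells first, read N and p there, and split by CD4 afterwards.

The algebra is general, but the biological evidence comes from one mouse TCR specificity. Measure f for each tissue and time, using unstimulated cells because restimulation can reduce CD4.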